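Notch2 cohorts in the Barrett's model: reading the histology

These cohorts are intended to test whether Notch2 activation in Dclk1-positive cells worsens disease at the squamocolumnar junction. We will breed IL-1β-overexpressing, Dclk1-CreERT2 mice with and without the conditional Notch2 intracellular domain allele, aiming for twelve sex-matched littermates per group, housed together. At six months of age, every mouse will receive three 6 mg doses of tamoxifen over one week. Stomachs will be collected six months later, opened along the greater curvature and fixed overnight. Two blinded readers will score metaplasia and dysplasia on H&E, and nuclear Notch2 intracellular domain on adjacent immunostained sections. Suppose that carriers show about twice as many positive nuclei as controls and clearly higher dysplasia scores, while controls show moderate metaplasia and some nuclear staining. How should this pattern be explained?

The control findings are expected. IL-1β overexpression itself drives inflammation and metaplasia at the junction by twelve months, and these mice retain endogenous Notch2, whose intracellular domain enters the nucleus during normal signalling. Some staining therefore does not imply leaky recombination or a failed antibody. The informative result is the excess in carriers.

Tamoxifen deserves consideration, because doses this high can cause parietal cell loss and gastric metaplasia. However, that injury largely resolves within weeks, and collection is six months later. Both groups also receive the same doses and carry the same Cre driver, so neither explains a difference between them.

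The stain also cannot be assumed to distinguish transgenic from endogenous protein. Some extra positive nuclei could belong to descendants of recombined cells, while others could reflect endogenous signalling in expanded dysplastic tissue. This limits how literally the twofold figure can be read, but it does not undermine the histological comparison, since genotype was fixed before disease developed and littermates shared their housing.

The pattern is best explained as intended: activating Notch2 in Dclk1-positive cells and their progeny worsens junctional dysplasia on an IL-1β-driven background. Controls show the baseline disease and endogenous Notch2 activity, and the additional nuclear staining in carriers is consistent with successful activation. Lineage tracing would be needed only for the further claim that the dysplastic cells themselves descend from the targeted cells.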